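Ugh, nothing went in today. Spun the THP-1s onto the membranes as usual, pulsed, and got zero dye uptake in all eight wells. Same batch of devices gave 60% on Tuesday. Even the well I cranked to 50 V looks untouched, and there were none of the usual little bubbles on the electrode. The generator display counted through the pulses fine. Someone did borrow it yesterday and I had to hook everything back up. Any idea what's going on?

Almost certainly no current reached the wells. Losing the bubbles right after recabling points to an open circuit, and many generators will count pulses with nothing connected. Check these in order, with the output off and discharged before touching anything:

1. A lead is misplugged, loose or broken. Make sure you're on the output rather than a trigger or monitor socket, reseat everything, and test continuity right through to each electrode while wiggling the cable.
2. The settings were changed. Check output enable, pulse width (µs versus ms), current limit and any external amplifier against Tuesday's setup.
3. The shared electrode isn't making contact. Check that the clip grips the conductive surface and that buffer bridges both electrodes, with no air under the membranes.

The quickest test is to put both electrodes in PBS, not touching, and run your usual program. Bubbles mean the generator and leads are delivering, so look at the device contacts. If there are none, put a scope across a 1 kΩ resistor at the lead ends, then directly at the output. Pulses only at the output mean bad leads. If neither shows pulses with the right settings, check the fuse or borrow another generator.

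Once bubbles return, run one well at Tuesday's voltage beside an unpulsed control. Photograph the working wiring and settings before the next loan.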